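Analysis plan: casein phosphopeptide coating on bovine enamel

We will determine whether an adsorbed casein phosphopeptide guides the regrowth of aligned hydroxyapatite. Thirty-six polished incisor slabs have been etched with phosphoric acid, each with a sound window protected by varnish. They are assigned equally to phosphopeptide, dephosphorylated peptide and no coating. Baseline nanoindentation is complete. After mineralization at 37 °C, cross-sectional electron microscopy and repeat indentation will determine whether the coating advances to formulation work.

Slabs will be incubated in artificial saliva, replaced daily, for about six days before any decision to drop the coating. A subset will be examined on day three. Strongly supersaturated calcium phosphate buffer will serve only as a comparison, because it can leave disordered mineral on every slab, even with trace fluoride and an effective coating. Spontaneous precipitation probably outruns growth directed by the surface. Since that explanation is inferred, a pilot will check that controls gain little mineral in our saliva. Advancement requires aligned crystals continuous with the enamel and greater hardness recovery than both controls.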